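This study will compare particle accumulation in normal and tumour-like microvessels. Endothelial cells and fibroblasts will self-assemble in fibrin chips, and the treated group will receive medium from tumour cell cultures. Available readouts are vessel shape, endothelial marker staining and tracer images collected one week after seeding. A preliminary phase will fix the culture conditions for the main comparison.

Dose selection will require reliable day-seven passage of 70 kDa dextran together with altered vessel shape. Marker intensity will not decide, because it keeps increasing at half or more conditioned medium, where distorted networks perfuse unreliably. The default will be one-third from 48 hours, with lower fractions also tested because the limit is only qualitatively supported. Supplemental VEGF and FGF will stop at 24 hours, the schedule underlying that dose. Since unconditioned networks can also perfuse under continued supplementation, we will pilot both schedules with and without conditioning.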